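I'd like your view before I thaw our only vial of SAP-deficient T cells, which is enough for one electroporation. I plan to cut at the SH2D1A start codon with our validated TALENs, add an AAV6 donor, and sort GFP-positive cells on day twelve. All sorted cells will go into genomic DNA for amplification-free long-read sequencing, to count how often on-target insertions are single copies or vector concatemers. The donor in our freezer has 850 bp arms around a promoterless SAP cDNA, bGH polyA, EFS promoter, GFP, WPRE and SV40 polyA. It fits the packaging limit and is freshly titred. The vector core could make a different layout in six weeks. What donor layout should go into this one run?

Your measurement is the structure of insertions at SH2D1A, so the donor has to enter the cells, mark the edited ones and leave something you can read. Let us see what becomes of the one in your freezer.

It fits the packaging limit and has a fresh titre, so there is no particular reason to expect truncated genomes or a wrong dose. In the nucleus, it can repair the break as one copy, join other vector genomes and insert as a concatemer, integrate elsewhere, or remain episomal. The first two outcomes are what you want to count, and 850 bp arms are a conventional length for this job.

Because EFS drives GFP independently, all four outcomes can glow. That might tempt you toward a promoterless reporter, but twelve days of expansion should dilute much of the episomal signal. Remaining episomes and off-target insertions cost some sequencing capacity, yet they lack the chromosomal sequence beyond the arms and so can be excluded. A reporter driven by the native promoter could also be dimmer, losing cells you cannot replace.

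Could the cassette distort expression? The bGH polyA separates the SAP transcript from the GFP unit, although the neighbouring promoter might still affect SAP regulation. That would matter for a functional study, but these cells all become DNA. The two polyA signals are also different, so they offer no long repeat for recombination.

At the sorter, cells with several copies may be brighter, so a high gate could inflate the concatemer fraction. During extraction and sequencing, the bias reverses, because longer insertions are more likely to break before a read spans them. Neither problem would be cured by rearranging the donor.

Use the existing donor as it is, without waiting six weeks. Sort the whole GFP-positive population, including dim cells. Then score reads anchored in genomic sequence outside the arms, counting those that run into a second vector copy as concatemers even if they never reach the far flank. I am fairly confident this layout will answer your question, with the result applying to this donor in GFP-positive cells at day twelve.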